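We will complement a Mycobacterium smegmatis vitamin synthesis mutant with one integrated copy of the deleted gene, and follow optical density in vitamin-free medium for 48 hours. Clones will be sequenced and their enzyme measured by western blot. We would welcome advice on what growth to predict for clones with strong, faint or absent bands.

Review: This forecast links a downstream outcome to protein level. Where demand is small, output saturates early and large deficits go unnoticed. Cold detergent tests of lipid raft association behave this way, since even a weakened association survives them.

Cells need little vitamin, so all three classes might grow alike. A graded prediction would then understate rescue, though only the growth curves can settle that for this enzyme.

In M. marinum, an integrative esxB/esxA complement can give roughly wild-type intracellular growth despite undetectable EsxA, probably because so little is required. Do not predict failure from a blank lane. State that any correct clone may rescue fully, and compare two or three with parent and mutant in at least three independent experiments.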